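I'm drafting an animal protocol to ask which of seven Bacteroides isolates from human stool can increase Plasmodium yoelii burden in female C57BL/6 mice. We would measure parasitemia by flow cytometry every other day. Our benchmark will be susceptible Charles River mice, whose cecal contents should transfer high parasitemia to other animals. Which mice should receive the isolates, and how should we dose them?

The usual choice is germ-free mice or resistant mice from another vendor, and either can hide an active isolate. Human Bacteroides caccae alone does not make germ-free mice susceptible, even though whole cecal contents do. It does raise burden in susceptible-colony mice made resistant with vancomycin. A need for other bacteria is the likely explanation, though dosing and host differences have not been excluded.

I would use your Charles River animals as the recipients. Put them on 0.25 g/L vancomycin in drinking water for fourteen days, changing bottles weekly, and verify that fecal Bacteroides have fallen. Take them off the drug and give eight daily 200 µL gavages of one isolate, then challenge. For every dosing day, spin down 10 mL of a 48-hour anaerobic culture and take it up in 1 mL of saline.

Write in two control groups from the same colony, one untreated and one given vancomycin alone, and confirm that the latter remains resistant. Pursue every isolate that lifts burden above the vancomycin-only group, including any that fail in other recipients.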